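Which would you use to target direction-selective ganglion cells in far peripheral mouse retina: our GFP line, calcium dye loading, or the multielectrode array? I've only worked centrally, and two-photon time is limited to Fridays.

I'd use the GFP line, assuming you want to patch individual cells. It gives you a known subtype with the least new technique, so your Fridays go on recording. First, stain a fixed whole mount for GFP and ChAT to confirm that labeling extends to the edge and the dendrites follow the starburst bands.

On Fridays, dark adapt for at least an hour, dissect under infrared, and perfuse with oxygenated Ames' medium at 32 to 34 °C. Find somata at about 920 nm with the lowest workable power, then allow a few minutes for recovery. Confirm tuning in loose patch with bars moving in eight directions at roughly 500 µm/s, with three to five repeats.

The alternatives suit different aims:

- The array is best if you need many spike trains or cannot wait for Fridays. Subtype identity is less certain, and getting good contact at the curled edge is harder.
- Calcium dye is best for mapping all the preferred directions in one patch. It usually needs electroporation in adult retina and still uses your two-photon day, so I'd rank it last here.

The periphery needs a few adjustments:

- Remove the vitreous thoroughly at the rim, where it clings, and mount small pieces with your target region near the middle of the chamber, away from relieving cuts.
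- Mark orientation before removing the eye and log each cell's position, because preferred directions shift across the retina.
- Use a stimulus containing UV in ventral retina, where cones mostly express S opsin and can respond poorly to an ordinary display.

On other days, you can target medium-sized somata under infrared and screen in loose patch for ON-OFF responses and direction tuning. The yield is lower, but it is also your fallback if peripheral GFP is sparse. Avoid searching with epifluorescence, which bleaches the photoreceptors.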